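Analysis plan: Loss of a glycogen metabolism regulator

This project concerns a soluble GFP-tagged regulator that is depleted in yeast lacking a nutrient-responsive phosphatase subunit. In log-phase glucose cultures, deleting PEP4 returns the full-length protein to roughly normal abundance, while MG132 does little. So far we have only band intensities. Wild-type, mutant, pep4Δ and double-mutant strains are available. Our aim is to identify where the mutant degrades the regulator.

Localization will be the primary outcome, because rescue can occur without entry into the vacuole. Altered TORC1 signaling is one possible, untested explanation.

1. We will stain all four strains with CMAC and quantify vacuolar and cytoplasmic GFP per cell, checking independent cultures for rescued subpopulations.

2. We will seek luminal fluorescence and 27 kDa GFP in the mutant retaining Pep4, using endocytosed Can1-GFP as a positive control. Delivery predicts that free GFP / (free GFP + full-length fusion) rises in the mutant and falls without Pep4.

3. We will compare mobility in phosphatase-treated and untreated extracts. Reduced phosphorylation after PEP4 deletion will suggest an upstream effect.

4. We will verify MG132 on a known proteasome substrate and run a cycloheximide chase in the double mutant, including untreated samples because cycloheximide activates TORC1. If decay continues, we will block both pathways.

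We will conclude vacuolar degradation only if vacuolar accumulation and Pep4-dependent GFP release accompany rescue. If the regulator recovers in the cytoplasm, we will report a possibly indirect requirement for vacuolar proteases and leave the site open.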